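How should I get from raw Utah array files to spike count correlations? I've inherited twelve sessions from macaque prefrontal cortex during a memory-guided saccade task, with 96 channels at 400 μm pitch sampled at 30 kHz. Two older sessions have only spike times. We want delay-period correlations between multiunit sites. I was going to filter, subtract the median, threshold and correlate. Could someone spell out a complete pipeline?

Add spatial whitening before the threshold. Median subtraction handles the array-wide signal, but the remaining correlated background can still drive separate electrodes across threshold simultaneously. Those events inflate correlations even when waveforms and tuning look healthy.

1. Run your planned pipeline as a baseline. For every pair, calculate the fraction of crossings within ±0.5 ms of one another. Chance is approximately the other channel's rate times 1 ms, so 4% at 40 spikes/s. An excess across many pairs points to shared background, which pruning channels won't cure.
2. To prepare for whitening, filter the raw voltage forward and backward with a third-order Butterworth high-pass at 300 Hz. Drop dead channels and subtract the across-channel median. This gives X, arranged as channels by samples.
3. Eigendecompose its covariance, C = EΛEᵀ, and construct the ZCA matrix W = E(Λ + εI)^(−1/2)Eᵀ. Choose ε just big enough to stabilize near-zero eigenvalues. ZCA keeps outputs tied to their electrodes.
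4. Label events exceeding 3σ in WX as spikes or artifacts.
5. Estimate C again from X with those events left out, recompute W, and apply it to all of X. Don't skip this, because the covariance needs to describe the background.
6. Find negative crossings at 6σ of the whitened background and align each to its local minimum. Look at the waveforms and adjust the threshold if needed.
7. Discard deflections beyond 20σ. When two minima lie within 0.2 ms, retain the lower.
8. Plot coincidences and delay-period correlations against distance for both versions. Excess coincidences should mostly be gone, with rates and waveforms preserved on most channels. If rates decline, compare at matched rates, since missed spikes reduce correlations too.

The recipe rests on limited, qualitative evidence, so step 8 matters. Whitening may distort true submillisecond synchrony, and multiunit pooling and slow drift can still raise correlations. Your two older sessions can't be whitened. Report their excess coincidences and label affected correlations as possibly inflated.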